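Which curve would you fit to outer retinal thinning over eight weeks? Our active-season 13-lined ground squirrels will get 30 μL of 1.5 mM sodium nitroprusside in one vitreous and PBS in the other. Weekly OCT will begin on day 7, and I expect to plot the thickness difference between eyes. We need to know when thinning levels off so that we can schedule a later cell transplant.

Settle what goes on the vertical axis first. Under this regimen, approximately half of the PBS eyes are also damaged, some mildly and some as heavily as their partners. How the injury comes to involve that eye is still an open question. A flat difference could mean that thinning has stopped, or that both retinas are thinning together, and no curve can separate those possibilities.

Add a session before injection, and confirm that you can return to several registered locations in each eye. At every visit, subtract that location's starting thickness from its current thickness. Record lesion extent as well, because the loss is patchy.

Randomly assign additional squirrels to vehicle alone and image them on the same schedule. Plot treated eyes, fellow eyes and vehicle-only eyes separately, keeping individual traces visible so that spared fellow eyes don't obscure damaged ones.

Early distortion takes 7–14 days to subside, so fit from day 14 onward. Schedule the transplant from the point where the treated eyes' change from baseline stabilizes relative to the vehicle-only animals.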